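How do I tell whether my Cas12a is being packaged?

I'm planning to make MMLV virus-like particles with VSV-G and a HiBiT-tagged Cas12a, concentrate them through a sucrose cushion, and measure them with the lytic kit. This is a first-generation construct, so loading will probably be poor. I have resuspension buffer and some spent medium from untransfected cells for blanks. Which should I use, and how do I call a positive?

The light from a sample like yours has two contributions: the tag complementing LgBiT, and a background that concentrated MMLV/VSV-G preparations give even with no tag. Nobody has pinned down its source. Both of your blanks will read close to nothing, so either would let you count that background as Cas12a.

Make particles with untagged Cas12a in parallel and send them through the same cushion. Aim for three independent preps of each. Plate equal volumes alongside buffer, neat, 1:10 and 1:100, making sure your intended dilution is covered. If yields seem different, check with a p30 ELISA, but compare the light readings as they are, because the background isn't known to follow particle content.

Expect untagged preps to be roughly 120-fold dimmer than preps with tagged VSV-G. Poorly loaded Cas12a might be down at that level too, which only your control can tell you.

If the control is negligible, go ahead. If it's substantial, call a positive only when tagged preps clearly exceed the untagged spread, and confirm by western. Otherwise, report Cas12a as not detected above untagged background.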